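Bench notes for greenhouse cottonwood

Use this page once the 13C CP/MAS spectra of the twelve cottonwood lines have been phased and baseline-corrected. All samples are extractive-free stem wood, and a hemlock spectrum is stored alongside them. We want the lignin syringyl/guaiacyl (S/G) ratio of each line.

Most people would subtract the hemlock, but that about halves S/G and compresses differences, probably because softwood's 153 ppm shoulder removes genuine S signal.

1. Fit one representative spectrum with pseudo-Voigt peaks at 153 ppm (S), 148.5 and 146.5 ppm (G), plus overlapping neighbors, to establish a shared model.

2. Fit every line with only amplitudes free, so that peaks cannot drift or broaden.

3. Divide the S area by the summed G areas, since each represents two carbons.

4. Check several lines by HSQC, because results vary between labs.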